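Resting brain scans split into 25 overlapping networks can show denser, less consistent connections than scans split into 150. The smaller count probably forces distinct signals together, creating false links. More generally, a choice imposed before fitting can distort what is estimated afterwards.

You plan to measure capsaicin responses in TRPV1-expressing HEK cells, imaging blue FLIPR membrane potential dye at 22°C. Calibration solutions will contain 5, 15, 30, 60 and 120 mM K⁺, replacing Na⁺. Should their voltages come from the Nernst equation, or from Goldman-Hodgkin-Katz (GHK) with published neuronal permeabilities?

Both options settle the membrane's behaviour in advance, leaving the slope to carry any mistake.

- The network count corresponds to the assumed permeabilities.
- The connections corresponds to the dye's fitted apparent charge, z.
- False links correspond to wrongly scaled capsaicin responses.

Here, however, the richer model needn't help. Overstated Na⁺ and Cl⁻ terms compress GHK's voltages, making responses look small.

Start with Nernst, which can match clamp to about 10%. Fit log fluorescence against log K⁺ for the four steps above 10 mM, allowing an intercept. K⁺ must dominate the potential, and may not even in HEK cells, so compare the slope, −z, with 0.7. Values of 1 or more suggest underestimated changes. Values well below 0.6 may reflect weak depolarisation and overestimates of twofold or more, so confirm those electrically before proceeding.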